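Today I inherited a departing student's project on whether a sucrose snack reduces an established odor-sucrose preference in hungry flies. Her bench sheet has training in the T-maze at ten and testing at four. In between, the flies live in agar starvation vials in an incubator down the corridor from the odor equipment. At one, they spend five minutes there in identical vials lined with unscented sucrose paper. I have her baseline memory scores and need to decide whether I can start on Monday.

This kind of experiment can miss the effect when the snack is served in maze tubes or accompanied by a novel odor, because the memory then stays intact. Her sheet already puts unscented sugar in vials identical to the housing, so neither concern applies. Those vials would be suitable even if she had trained in vials. I can follow the plan as written.

1. I will house the flies before and after training in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. I will line matching vials with dried sucrose paper, or plain paper for controls. The snack must be the training sugar, since arabinose and ordinary food are not substitutes.
3. At ten, I will train reciprocal sets, rewarding a different member of the odor pair in each.
4. At one, I will tip the groups into their lined vials in parallel, alternating their order between runs. Five minutes later, they go back into sugar-free vials.
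5. At four, I will test odor choice. The performance index is (flies choosing the rewarded odor − flies choosing the other) / total flies. Two reciprocal sets average into one replicate, and I want at least ten replicates per condition.
6. I will confirm that the plain-paper controls still remember. To check for satiety, I will include flies given five minutes of ordinary food and flies given sucrose three hours before training. Neither treatment should lower the score.

If only the post-training sucrose group drops, I will report reduced memory expression. I cannot claim erasure, since a learned neural trace can persist. Support for the effect comes from one laboratory and covers sucrose memories for about a day, so my own controls matter. Monday's run can go ahead.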